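A protein pellet forms when acetonitrile is added to serum, and analysts discard it before measuring metabolites. Some metabolites probably go with it, attached to carrier proteins. Acidifying beforehand strengthens many signals, whereas acidifying the finished extract does not bring them back.

Rinsing seedling roots also has a hidden cost. Clumping Bacillus strains shed much of their biofilm, so they score too low against dispersed strains. Breaking up the remaining clumps cannot restore cells already washed away. In each case, the waste appears to carry off a particular part of the target, beyond the reach of later steps.

Exercise

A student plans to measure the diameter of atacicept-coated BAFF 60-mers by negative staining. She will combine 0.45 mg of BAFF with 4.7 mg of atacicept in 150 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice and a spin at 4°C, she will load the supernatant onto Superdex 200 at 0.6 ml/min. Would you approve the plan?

Solution

Her spin sorts material by clumping, as the root rinse does, and sends a pellet to waste, as the serum method does. On ice, this complex precipitates almost completely. She would load free receptor, find almost no particles, and perhaps decide that the proteins crosslink irreversibly. Warming the supernatant would come too late.

Neither acid nor gentler handling is the remedy here. For reasons still unknown, this precipitate dissolves at room temperature into intact, coated particles. She should confirm this on an aliquot, keep the pellet, and check the supernatant for BAFF before discarding it. She should then redissolve the pellet in the same buffer and run the column, both at room temperature. The early fractions must stay off ice and be diluted to about 20 µg/ml for staining with 2% uranyl formate.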